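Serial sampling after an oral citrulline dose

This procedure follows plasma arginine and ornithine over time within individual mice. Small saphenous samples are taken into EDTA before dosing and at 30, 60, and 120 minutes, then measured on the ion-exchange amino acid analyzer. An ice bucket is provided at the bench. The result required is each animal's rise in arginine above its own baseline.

1. Centrifuge every sample immediately after drawing it. Baseline blood left on ice until the final bleed can read below 20 µM arginine and above 150 µM ornithine, exaggerating the rise in arginine.
2. Make no exception for clean-looking draws. Arginase, the probable cause, may still be active in them.
3. Transfer and quick-freeze the plasma, store it at −80°C, and deproteinize promptly on thawing, because plasma also carries arginase.
4. Test any proposed delay against immediate separation using split blood. Evidence for the loss is preliminary, and its time course is unknown.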